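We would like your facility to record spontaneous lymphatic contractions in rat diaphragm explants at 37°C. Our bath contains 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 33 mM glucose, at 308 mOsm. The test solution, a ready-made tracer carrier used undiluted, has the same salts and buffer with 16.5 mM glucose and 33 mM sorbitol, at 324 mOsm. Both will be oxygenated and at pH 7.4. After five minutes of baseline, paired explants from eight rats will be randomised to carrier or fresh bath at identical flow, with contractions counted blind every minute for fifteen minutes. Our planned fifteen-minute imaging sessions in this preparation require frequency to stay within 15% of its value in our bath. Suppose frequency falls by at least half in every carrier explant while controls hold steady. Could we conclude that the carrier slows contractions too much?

A halving of frequency would mean little if the explants were simply running down, or if switching solutions disturbed them, since lymphatics respond to both flow and temperature. But your controls come from the same rats, spend the same time at 37°C and receive fresh solution at the same flow. If they hold steady, neither ageing nor the switch explains the fall. Oxygenation, pH and calcium are matched, while randomisation and blind counting keep expectations from shaping the result.

Could five minutes of baseline be too short? Spontaneous rhythms wander, and in a slow vessel one contraction more or less can shift a minute's count considerably. That would matter if you were trying to distinguish a 12% fall from an 18% one. You are describing at least 50% in all eight rats, with steady partners. If the solutions were equivalent, all eight pairs would differ in the same direction only about once in 128 experiments, and even your smallest effect would be over three times your limit.

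The solutions do differ in more than one way. Removing 16.5 mM glucose and adding 33 mM sorbitol accounts for the extra 16 mOsm. The remaining glucose is well above normal blood levels, so fuel shortage is unlikely, but a 5% rise in osmolarity could draw water from the muscle cells and alter their pacing. Would that undermine your conclusion? It would if you were claiming a specific action of sorbitol. However, you use this carrier undiluted, so its osmolarity is part of what the vessels will meet during imaging. An osmotically matched control would spend tissue explaining the slowing without changing your decision. Nor would later recovery help, because your recording already covers the fifteen minutes you need.

So yes, with that result you could confidently conclude that the carrier as supplied slows contractions too much for your sessions in this preparation, although the mechanism would remain open. Let's run it as you have designed it.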